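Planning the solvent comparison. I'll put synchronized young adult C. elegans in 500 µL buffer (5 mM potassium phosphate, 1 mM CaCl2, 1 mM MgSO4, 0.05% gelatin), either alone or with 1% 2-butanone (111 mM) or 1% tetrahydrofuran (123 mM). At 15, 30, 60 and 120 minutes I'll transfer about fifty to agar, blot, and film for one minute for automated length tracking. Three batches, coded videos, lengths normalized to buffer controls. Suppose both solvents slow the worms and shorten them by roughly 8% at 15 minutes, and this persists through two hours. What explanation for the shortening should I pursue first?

Your tracker measures the length of the worm's midline, which reflects the balance between internal pressure, cuticle elasticity and body-wall muscle tone. A worm can therefore become shorter by losing water or by contracting its longitudinal muscles.

Water loss deserves a look because the solvents add roughly 110 to 120 mOsm to a buffer of only about 15 mOsm. However, the total is still well below that of ordinary M9, at roughly 300 mOsm. More importantly, a solute only sustains water loss if it stays outside. Butanone and tetrahydrofuran are small, uncharged molecules that cross membranes readily, so any osmotic pull should fade as they equilibrate. If they had no chemical action, I would expect at most a small, transient shrinkage. Holding an 8% shortening for two hours would require them to behave like impermeant solutes, which is unlikely.

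The other possibility is that slowed worms adopt postures that the tracker underestimates. Eight percent is roughly 80 µm in a young adult, which a midline measurement should resolve comfortably. Tight coils or overlapping ends would have to be common to produce that error, and you would see them immediately in the videos. Simple sedation is also a poor fit, because relaxed worms tend to keep their length or lengthen. Slow, short worms look more like animals contracting dorsal and ventral muscles together, as they do on levamisole.

I would pursue solvent-induced body-wall muscle hypercontraction first, arising either from altered neuromuscular signalling or from a direct action on muscle. Check width in the existing videos, since contraction should make the worms shorter and thicker with roughly conserved volume. Then ask whether a relaxant such as muscimol restores length, or whether a contraction-defective unc-54 mutant shortens less. If so, unc-13 or cholinergic receptor mutants, each normalized to its own buffer control, would help place the action in neurons or muscle.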